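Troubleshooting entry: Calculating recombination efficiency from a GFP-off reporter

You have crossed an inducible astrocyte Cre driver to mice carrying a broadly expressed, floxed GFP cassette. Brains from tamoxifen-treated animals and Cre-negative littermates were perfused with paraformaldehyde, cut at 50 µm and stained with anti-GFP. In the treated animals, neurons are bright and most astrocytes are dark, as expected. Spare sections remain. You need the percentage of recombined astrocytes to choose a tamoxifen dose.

First establish that your stain detects astrocytes that still contain GFP. In aldehyde-fixed brain, they can stain weakly beside brilliant neurons, probably because fixation masks epitopes and their thin processes fall below detection. Each missed cell would count as recombined, making an inadequate dose look effective. Negative controls and penetration checks cannot reveal this error.

The decisive check is heat retrieval on the Cre-negative littermates, whose GFP cassette is intact.

1. Split adjacent sections from every animal into heated and unheated sets. Add tissue lacking the GFP transgene to each.
2. Wash, then hold the heated set at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, with 50 mM glycine. Cool and rinse in 0.1 M phosphate buffer. Do not count on detergent or room-temperature glycine as a substitute.
3. Block everything for 12 hours at 4°C in phosphate buffer with 0.4% Triton X-100 and 10% horse serum.
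4. Incubate for 12 hours at 4°C in that solution with rabbit anti-GFP and anti-GFAP or anti-NeuN from another host, starting at 1:1,000. Add S100β or SOX9 staining in cortex, where GFAP misses many astrocytes.
5. Wash, apply fluorescent secondaries at 1:1,000 overnight at 4°C, wash and mount.
6. Image the antibody signal at identical confocal settings sensitive enough for dim cells. Take each set's threshold from its own transgene-negative tissue.
7. For each region and cell type, divide double-positive cells by all marker-positive cells.

If heating raises this fraction while negative tissue stays blank and morphology and markers survive, heat all sections. Then estimate efficiency as 100 × (1 − treated fraction ÷ Cre-negative fraction), using identically processed astrocytes.

Evidence for retrieval here is limited and qualitative, so let your paired sections decide, and omit it if nothing is gained. Save unheated sections for native fluorescence, which heat may reduce.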